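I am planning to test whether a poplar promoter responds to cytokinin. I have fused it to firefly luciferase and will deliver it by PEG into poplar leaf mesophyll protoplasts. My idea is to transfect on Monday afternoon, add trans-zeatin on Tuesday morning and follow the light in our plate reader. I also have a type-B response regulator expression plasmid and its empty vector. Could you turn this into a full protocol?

Move the transfection to Monday morning and measure that day. In Arabidopsis cell-culture protoplasts carrying ARR5p::LUCm3, an overnight rest brightens the reporter but removes most of its cytokinin response relative to background. A responsive promoter can therefore look inert. Poplar leaf cells may differ, so start with a 6-hour rest and check longer ones alongside it.

1. Transfect early, at about 25°C, with at least two independent transfections per condition. Include a positive control co-expressing your type-B regulator, since a reporter alone may respond weakly. Equalize total DNA with empty vector, because extra plasmid lowers output.
2. Finish the washes and divide each batch among 6-hour, 8-hour and overnight rests.
3. For each condition and rest, prepare at least four mock and four treatment wells in total.
4. As each rest ends, add D-luciferin to 200 µM. Read every 5 minutes for an hour and confirm that paired wells agree.
5. Add trans-zeatin to 1 µM, or mock, and immediately resume reading for up to 10 hours. Use the same settings and duration for every rest.
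6. Calculate the area under each curve (AUC) after treatment. Report fold induction as AUC(treated)/AUC(mock) and hormone-specific activity as AUC(treated) − AUC(mock). Judge each rest by how clearly these measures stand out from replicate noise, however bright its wells are.
7. If induction is absent throughout, measure a native cytokinin-inducible type-A response regulator transcript by qPCR. A rise shows that the cells respond and the problem lies with the reporter, though it does not tell you why.

Until that comparison supports a longer wait, make your working schedule a morning transfection, luciferin at 6 hours and hormone an hour later.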